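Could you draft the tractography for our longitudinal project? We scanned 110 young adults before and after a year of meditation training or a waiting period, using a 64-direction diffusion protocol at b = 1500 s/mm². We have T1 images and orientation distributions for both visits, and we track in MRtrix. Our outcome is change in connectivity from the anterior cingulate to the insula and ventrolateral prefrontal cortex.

Subtracting standard streamline densities could leave you comparing two false negatives. At both visits, these lateral fibers cross the cingulum, forceps minor and anterior thalamic radiation, which dominate the orientation estimates and redirect tracking.

1. Track on the original data. Look for routes passing laterally to ventrolateral cortex and bending backward through the extreme capsule. Continue only if they are scarce and the intervening orientations are chiefly anterior–posterior.
2. On a template, take the coronal slice at the anterior tip of the cingulate sulcus. Draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface. Raise a square on it, extend that equally forward and backward into a cube, and retain the white matter. Exclude poorly aligned tissue, especially at the gray–white boundary.
3. Register participants so that both voxels and orientations match, and sample a few hundred shared directions.
4. Compute the across-participant standard deviation, SD(v,d), for each voxel and direction. I would use baseline scans and keep those weights for both visits.
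5. Apply the essential correction, F′(v,d) = F(v,d) / SD(v,d), within the region in native space. It strengthens orientations that are small but consistent.
6. As sensible but untested precautions, floor near-zero deviations and restore each voxel's original total amplitude so that cutoffs stay meaningful. Refit spherical harmonics for MRtrix.
7. Repeat anatomically constrained tracking without altering settings. Take densities from probabilistic runs, but inspect trajectories deterministically, since probabilistic streamlines often end early in gray matter beside the extreme capsule.
8. Confirm a shift toward medial–lateral directions and agreement with tracer anatomy. Gains should center on your two targets, perhaps with some dorsolateral increase. Uniform gains suggest mere flattening. Check stability across floors and cohort halves.

Report change with and without correction. The evidence is narrow, with no human ground truth, and multi-tissue deconvolution or higher b-values could alter both the problem and the benefit.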